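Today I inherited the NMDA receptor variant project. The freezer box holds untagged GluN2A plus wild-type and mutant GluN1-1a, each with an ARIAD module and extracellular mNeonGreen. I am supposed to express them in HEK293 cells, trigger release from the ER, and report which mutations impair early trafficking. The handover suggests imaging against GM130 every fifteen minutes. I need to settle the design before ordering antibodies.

What would success look like for wild type? With GluN2A, probably a flat GM130 curve, because this receptor gets to the surface within an hour without noticeably collecting in the Golgi. A stuck mutant would look the same. I therefore need anti-mNeonGreen for surface labeling.

I'll transfect GluN1 and GluN2A at 1:2, wait about a day, and give 1 µM ligand for 60 minutes, keeping untreated partners throughout. Then I'll fix for seven minutes in 4% paraformaldehyde, stain without detergent using a far-red secondary, and refix. For at least 50 cells per condition across transfections, I'll calculate background-subtracted surface stain divided by native green signal and normalize to released wild type. The logs go into a variant-by-ligand model.

The flat curve has thin support and isn't seen consistently between labs, so I'll pilot both readouts, with GluN1/GluN3A at 0 and 30 minutes as my Golgi control. If that rises while my wild type stays flat yet reaches the surface, I'll commit to surface delivery.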